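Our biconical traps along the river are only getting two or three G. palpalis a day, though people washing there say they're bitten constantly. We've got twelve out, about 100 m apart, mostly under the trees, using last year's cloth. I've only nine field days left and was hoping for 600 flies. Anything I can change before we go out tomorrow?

Move the traps out from under the trees first. G. palpalis finds them mainly by sight, so a trap in deep shade catches little even where flies are plentiful. In order of likely benefit, I would do the following.

1. Put each trap at the water's edge in an open or sun-dappled spot, visible along the river. Favour washing places, crossings and animal watering points over even spacing. Clear vegetation for 2 to 3 m around, and keep the bottom edge about 20 to 30 cm above the ground.

2. Check for losses. Tonight, mend holes in the netting and cages, and make sure the cone opens freely into a snugly fitting cage. Grease the poles and remove touching vegetation, because ants can empty a cage, leaving only wings.

3. Compare the cloth with an unexposed seam. If the blue or the inner black has greyed, replace it, ideally using phthalogen blue for the outside. Otherwise, put your least faded traps at the best sites.

4. Have everything standing by 8 am and leave it until dusk. Empty cages at midday and late afternoon, or every two to three hours into a cool, damp box if you need live flies.

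Tomorrow, repair and grease all twelve, but move only eight. If those clearly beat the other four, siting was the problem, and you can move the rest. If all improve, you were probably losing flies. After that, relocate any trap that does poorly two days running.

You need about 67 flies a day, or five to six per trap. That is realistic if your two or three is per trap, but unlikely if it is the total. If you are well short after two days, borrow more traps, try another stretch, and add two people in protective clothing with hand nets at the washing places. Record netted flies separately, since they can't count towards trap density. Don't spend time finding odour baits, which add relatively little for this species.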